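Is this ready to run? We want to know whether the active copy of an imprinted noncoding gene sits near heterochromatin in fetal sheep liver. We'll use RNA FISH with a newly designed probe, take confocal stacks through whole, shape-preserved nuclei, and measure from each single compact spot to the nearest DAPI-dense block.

Flattening would be most people's concern, but your preserved nuclei and stacks deal with it.

I'm more interested in your use of an output to locate its origin. Anything that lasts long enough to relocate can advertise a source where none exists. Root biologists meet this when a fluorescent reporter passes between cells and lights up neighbours that never made it.

If your RNA collects near heterochromatin, you would wrongly put the gene there; if it collects elsewhere, you could miss a real association. H19 in fetal pig muscle usually forms its single spot away from both loci, probably by migrating. Other noncoding RNAs stay close, so yours needs testing.

Until then, your measurements locate only the RNA. Run RNA–DNA FISH first: develop the RNA probe with tyramide, denature, and probe the locus in a second colour. Score nuclei showing both alleles. If spots consistently lie within about 1 µm of one, measure from that allele's DNA signal. If many don't, find another tag.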